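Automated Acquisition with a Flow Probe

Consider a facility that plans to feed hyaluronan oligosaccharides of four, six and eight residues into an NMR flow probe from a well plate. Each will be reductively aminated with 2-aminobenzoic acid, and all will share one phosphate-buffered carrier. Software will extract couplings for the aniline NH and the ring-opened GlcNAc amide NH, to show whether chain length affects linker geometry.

A routine pH 6 carrier risks putting the entire plate at a poorer pH than necessary. For the labeled tetrasaccharide at 5 °C, the two linker protons are jointly most useful at pH 9.4. That optimum is unconfirmed for longer chains or buffered solutions, and many buffers accelerate NH exchange, as does warmth. Cool the flow cell to 5 °C and begin with carrier at 9.4. Disable presaturation, and inspect each compound against spectra at pH 6, 8 and 10. Once both NH splittings are confirmed at 9.4, queue the plate there.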